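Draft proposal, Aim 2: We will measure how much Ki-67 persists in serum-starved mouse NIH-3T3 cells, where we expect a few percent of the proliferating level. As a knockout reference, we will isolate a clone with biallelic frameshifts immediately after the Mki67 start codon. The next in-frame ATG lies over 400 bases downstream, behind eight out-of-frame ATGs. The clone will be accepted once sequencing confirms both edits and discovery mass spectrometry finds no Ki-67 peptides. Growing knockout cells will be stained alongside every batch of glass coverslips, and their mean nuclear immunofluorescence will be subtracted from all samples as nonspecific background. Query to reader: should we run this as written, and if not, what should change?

The signal I am after is only a few percent of the proliferating level, so an error of that size in the blank is as large as the answer. The subtraction assumes that the knockout contains no epitope and that its background matches that of starved cells.

Frameshifts beside the start codon leave almost the whole coding sequence intact. Eight out-of-frame ATGs should intercept most scanning ribosomes, which makes ordinary leaky scanning inefficient. They do not exclude reinitiation, a non-ATG start or splicing around the lesion, and any resulting protein would probably keep the large repeat region that common antibodies recognise. Sequencing confirms only the edit. Discovery mass spectrometry can easily miss a protein reduced to a few percent, so both acceptance tests could pass with a remnant present.

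Would that remnant matter? The reference cells are growing, with Mki67 transcription fully active. If they made even two percent of the normal protein, I could subtract most of the real starved signal and conclude that Ki-67 disappears. Repeating the stain in every batch would simply reproduce the error.

Growth state also separates blank from sample. Starvation changes nuclear size, protein content and cell flattening, any of which can shift nonspecific fluorescence in either direction. Clonal variation worries me less, since it should affect background less than such a large physiological change. Glass coverslips and parallel staining are appropriate, and losing Ki-67 should not prevent these cells from growing.

I will change the reference before running this. I will delete essentially the entire Mki67 coding region on every allele, including the antibody epitope, and subtract background from knockout cells grown or starved exactly like each sample. Residual protein in the frameshift clone is a risk rather than a certainty, but I am confident the proposed checks cannot exclude it at the level that matters.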